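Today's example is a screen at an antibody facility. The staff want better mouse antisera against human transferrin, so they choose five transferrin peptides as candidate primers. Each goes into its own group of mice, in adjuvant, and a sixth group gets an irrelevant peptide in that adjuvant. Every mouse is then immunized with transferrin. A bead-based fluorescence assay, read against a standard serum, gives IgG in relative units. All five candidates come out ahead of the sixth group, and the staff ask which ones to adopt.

Repeat the screen with a concurrent group primed with adjuvant and no peptide, keeping the transferrin immunizations identical. Why? Because those five apparent successes share one denominator. If the irrelevant peptide pulled its group down, every candidate wins without doing anything, whether you read the sera on beads or plates.

Such a peptide can cut the later response to around a third. It needn't resemble the antigen, and it may provoke nothing detectable after priming alone. The evidence is narrow, so you can't assume this happened or just divide by three. You have to measure it.

Take log10 of the IgG values, fit an ANOVA, and calculate Tukey intervals. Each candidate's apparent gain is now the sum of two pieces: candidate minus adjuvant, and adjuvant minus irrelevant peptide. Ten raised to each difference gives its fold change.

Adopt a candidate only if it beats both reference groups. If the candidates sit with adjuvant alone while the irrelevant group sits below, the control suppressed the response. Until that repeat, the staff can say only that the groups differ.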